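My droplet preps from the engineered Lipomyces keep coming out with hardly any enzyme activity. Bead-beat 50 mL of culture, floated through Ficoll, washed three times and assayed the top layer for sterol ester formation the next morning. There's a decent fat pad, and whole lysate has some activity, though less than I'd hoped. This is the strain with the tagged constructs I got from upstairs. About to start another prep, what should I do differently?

My best bet is that little of the enzyme is on the droplets. Sterol acyltransferases are usually multipass ER proteins, which a droplet tag may not relocate. Ask upstairs exactly what was fused, and whether they confirmed its localisation.

For this prep, save the lysate, pellet, underlying liquid, unwashed pad and washes. Assay them immediately, blot for the tag and compare total activity per fraction. These are the possibilities, likeliest first:

1. If the tag is mostly in the pellet, the enzyme is in the ER or unbroken cells, so check lysis by microscope. For ER enzyme, use 100,000 g microsomes for now.

2. If the fresh pad works but fades overnight, assay on the day. Keep everything cold, add protease inhibitors and beat in 30-second bursts with rests on ice.

3. If activity disappears with washing, you are stripping enzyme or attached ER. Wash once, gently.

4. If the pad has intact protein but little activity, the fat may be soaking up your sterol. Supply fresh oleoyl-CoA at about 50 µM, deliver sterol in cyclodextrin and check whether adding pad suppresses lysate activity.

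5. If the tag is faint or clipped everywhere, harvest earlier and verify the construct. If it stays faint and the strain carries several droplet-anchored proteins, they may be competing for surface. That doesn't always happen, so check by blotting and assaying beside a strain with only your enzyme anchored.

Run the parent strain alongside, because the modest lysate activity could be entirely native. If the two match, sort out expression or tag position before making more droplets.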